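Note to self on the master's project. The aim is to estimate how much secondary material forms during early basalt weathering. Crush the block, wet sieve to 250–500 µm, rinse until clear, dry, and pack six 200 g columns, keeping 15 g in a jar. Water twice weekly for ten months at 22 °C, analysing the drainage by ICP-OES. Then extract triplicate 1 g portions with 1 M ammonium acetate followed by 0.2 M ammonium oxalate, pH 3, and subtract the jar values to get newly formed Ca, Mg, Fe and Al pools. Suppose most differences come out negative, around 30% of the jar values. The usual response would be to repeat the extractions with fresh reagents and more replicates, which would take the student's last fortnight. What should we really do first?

Let's ask what a repeat could fix. Random scatter among 1 g portions should give differences of both signs, so it is a poor explanation for a broadly consistent 30% fall. A reagent problem could do it if jar and column samples were extracted separately, but should largely cancel if they were run together. Retained moisture would have to be a large, conspicuous share of the weight.

Now consider the subtraction. We are treating the jar value as a background that stays intact in the columns, with new material added on top. But these extractants don't recognise when a phase formed. Acetate can release cations from freshly broken surfaces and carbonate, while acid oxalate attacks magnetite and some olivine and glass. Rinsing until clear also leaves ultrafine particles stuck to grains. Ten months of watering could remove or passivate this reactive material, which the dry jar keeps. We could then have real secondary growth and still get a negative difference, and even our positive differences could be underestimates. More replicates would only measure that net change more precisely.

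We already have an independent comparison in the drainage. For each element, we can sum concentration times drainage volume and set that against the extractable deficit scaled to 200 g. If export covers the Ca and Mg deficits, loss of the starting pool is plausible. Iron and aluminium barely travel at near-neutral pH, so deficits far exceeding their export would point to material becoming less extractable in place, or to a batch offset.

I am fairly confident that the shifting baseline is the problem, though its mechanism remains an inference. We should do that drainage balance first, and skip the full repeat. Then we spend the fortnight writing up element export and net changes in extractable pools, stating that this subtraction cannot isolate newly formed material.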